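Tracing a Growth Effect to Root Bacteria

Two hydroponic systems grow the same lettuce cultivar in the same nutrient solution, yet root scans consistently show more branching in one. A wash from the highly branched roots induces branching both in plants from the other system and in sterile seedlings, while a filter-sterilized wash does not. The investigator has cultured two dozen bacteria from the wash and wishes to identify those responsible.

The wash carries an entire community. A lone isolate may fail in either recipient because its partners are missing. Work instead with seedlings colonized in the high-branching system, using an antibiotic that durably abolishes the extra branching without harming plants or clearing all residents. Remove the drug, add isolates singly, and score new root growth against untreated and antibiotic-only seedlings from that system. Hits shift branching back toward the untreated level. Because this design derives from limited mouse evidence, first check that pooled isolates restore branching.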